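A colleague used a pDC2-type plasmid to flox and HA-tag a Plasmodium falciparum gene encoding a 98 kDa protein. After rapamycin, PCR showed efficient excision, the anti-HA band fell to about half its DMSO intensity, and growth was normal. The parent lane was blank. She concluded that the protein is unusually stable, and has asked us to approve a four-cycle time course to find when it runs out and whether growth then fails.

The time course should wait until we know what the remaining band is. These plasmids commonly encode 3xHA-Cas9, which can stay expressed after selection ends. It appears near 168 kDa and sometimes near 95 kDa, where it could merge with her target. If the two were equally bright, total loss of the target would read as a halving. Her parasites might already be growing without the protein. A blank parent cannot exclude this, since it contains no Cas9.

She should check the plasmid map, then rerun stage-matched parent, DMSO and rapamycin samples beside a line expressing the same Cas9 and no other HA protein. That control must show the 168 kDa band. The gel should resolve a few kilodaltons, and the image should include the whole membrane.

She should quantify only the band that both controls lack and excision removes, excluding any unchanged band shared with the Cas9 control. The fragment's identity rests on limited, indirect evidence, so unresolved bands call for a target-specific antibody before any claim about stability.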